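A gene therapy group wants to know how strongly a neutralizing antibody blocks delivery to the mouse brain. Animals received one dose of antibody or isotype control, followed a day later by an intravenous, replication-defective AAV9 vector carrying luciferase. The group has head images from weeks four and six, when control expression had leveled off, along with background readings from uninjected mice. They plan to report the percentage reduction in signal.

Begin by asking whether anything can multiply as the antibody fades. This vector cannot, so the planned comparison is right.

To see why, write the remaining antibody fraction as 0.5^(days since dosing/half-life). A replicating neurotropic virus can persist peripherally while that fraction falls. It can rebound two to three weeks after dosing and kill even immunocompetent mice more than two months after infection, despite clear early scans. Such experiments need months of observation and a separate test of each dosing time, although earlier usually works better. Reports are mixed across labs, so that behavior needs checking in each model.

Here, light comes only from cells reached by the original inoculum. Measured signal S therefore equals background B plus a term roughly proportional to delivered gene expression. There is no growth term to produce a later wave of infection.

Subtracting background and dividing cancels the proportionality constant:

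Percent reduction = 100 × [1 − (S_treated − B)/(S_control − B)].

Use group means from the same imaging day, and report the reduction with a confidence interval.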